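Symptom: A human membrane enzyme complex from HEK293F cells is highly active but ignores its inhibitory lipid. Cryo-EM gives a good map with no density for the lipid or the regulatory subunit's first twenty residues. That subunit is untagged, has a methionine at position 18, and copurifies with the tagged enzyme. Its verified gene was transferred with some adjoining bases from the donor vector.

Suspect missing residues before flexibility. Leftover upstream bases may make a shortened subunit the main product, which assembles normally but cannot regulate. Reclone with only the cloning site and a Kozak element before the untagged gene, keeping residue two native. Also build a control starting at methionine 18. Compare the purified complexes on a gel resolving 1–2 kDa, expecting one band above the control, and compare their lipid responses with enzyme alone. Evidence for this cause is limited, so confirm doublets or matching bands by mass spectrometry before trusting the negative assay.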